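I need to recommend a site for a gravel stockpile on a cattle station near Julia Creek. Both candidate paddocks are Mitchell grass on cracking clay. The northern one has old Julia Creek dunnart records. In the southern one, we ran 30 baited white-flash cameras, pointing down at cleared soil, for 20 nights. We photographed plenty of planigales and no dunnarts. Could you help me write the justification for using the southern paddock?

Most people would start by citing the planigales as proof of an adequate survey. They only show that the cameras worked. This setup can largely miss resident Julia Creek dunnarts, detecting them about a tenth as often per night as box traps, so your justification has to wait.

First obtain p, the independent dunnart detections per working trap-night, for your setup at occupied sites. Then calculate the chance of at least one detection in n trap-nights, P = 1 − (1 − p)^n. With a rough camera value of 0.0005, your 600 nights give about 26%. You would miss a resident population three times in four.

Report that figure, call the southern paddock inconclusive, and survey both paddocks with Elliott box traps before choosing. At roughly p = 0.005, each needs around 900 trap-nights for 99%. That is optimistic for patchy populations, so spread trapping across sites and sessions, and watch for rats filling the traps.

These rates rest on limited evidence, and other groups' results are mixed. Check them by alternating both methods on an occupied grid.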